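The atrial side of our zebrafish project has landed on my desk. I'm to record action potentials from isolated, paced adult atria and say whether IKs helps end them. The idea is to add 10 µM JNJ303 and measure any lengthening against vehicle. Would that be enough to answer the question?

No. That concentration barely blocks expressed zebrafish Kv7.1/KCNE1, yet prolongs ventricular action potentials, probably through another target. Atria could mislead me too.

I'll block IKr with 10 µM E4031 for 30 minutes, take a new baseline, then add 100 µM chromanol 293B, keeping time-matched single-drug controls. In ventricle, E4031 appears to enlarge chromanol's effect, though that is statistically unconfirmed and needs checking in atria.

I'll credit IKs if I find greater percentage prolongation under E4031, a mainly late delay and block of the expressed zebrafish channel. Otherwise, I'll name no current.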